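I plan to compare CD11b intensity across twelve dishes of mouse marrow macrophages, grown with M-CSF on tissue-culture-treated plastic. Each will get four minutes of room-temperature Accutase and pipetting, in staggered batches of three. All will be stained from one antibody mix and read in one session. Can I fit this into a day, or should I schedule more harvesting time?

Best answer: Day-to-day cytometer drift is the usual worry, but your single session removes it.

More relevant is that you are digesting a surface you intend to measure. Preparation can remove fragile features and make them seem absent, much as gel filtration in salty buffer can separate proteins that really bind. Tightly attached GM-CSF macrophages tempt people into longer Accutase treatment at 37°C, which lowers CD11b staining, probably through proteolysis. They need ten minutes at room temperature and then scraping.

Your cells are grown with M-CSF, and generally release in three to five minutes without warmth, so that harsher exposure never arises. Keep the one-day schedule. Digest for four minutes, pipette into cold serum-containing medium, and stain everything together.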